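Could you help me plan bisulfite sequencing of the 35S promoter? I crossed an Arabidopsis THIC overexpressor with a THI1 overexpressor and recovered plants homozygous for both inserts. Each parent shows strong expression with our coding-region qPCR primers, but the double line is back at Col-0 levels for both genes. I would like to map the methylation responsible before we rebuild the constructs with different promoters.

First establish whether anything is silenced. Your primers count native and transgenic RNA together. Double lines can show normal totals while free thiamin rises more than tenfold, apparently because native expression drops, even for THI1, which lacks THIC's riboswitch.

Run qPCR against a transcribed region unique to each construct, confirming that Col-0 is negative. From the same plates, quantify free thiamin, its monophosphate and its pyrophosphate individually by LC–MS/MS. Proceed to bisulfite sequencing if transgene transcripts are absent and metabolites resemble Col-0. Meanwhile, keep the line, because it may already work.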